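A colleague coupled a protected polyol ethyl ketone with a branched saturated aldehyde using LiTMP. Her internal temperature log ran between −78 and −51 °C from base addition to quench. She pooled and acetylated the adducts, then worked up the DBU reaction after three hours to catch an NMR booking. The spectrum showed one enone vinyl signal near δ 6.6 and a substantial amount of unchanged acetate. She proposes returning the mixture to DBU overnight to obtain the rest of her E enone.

The E/Z ratio from this sequence can reflect how warm the enolate became two reactions earlier. When a complex ethyl ketone rises above −30 °C with LiTMP, roughly one part in four may end up as Z, and further DBU is not a reliable cure. Her log, however, never exceeds −51 °C, so that concern does not apply. The second component is unreacted acetate, as one might expect when an overnight reaction is stopped after three hours.

Her proposal is sound, and there is no reason to remake the adducts or screen enolization conditions. She should redissolve the mixture in THF, add 35 equivalents of DBU and leave it at room temperature until morning. Once the acetate is gone, she can quench with pH 7 buffer, record the crude spectrum and purify.

The vinyl shift already fits an E enone. Routine characterization should include the NOE between the α-methyl and γ-protons. A yield of around 60–65% for the sequence is a reasonable expectation, less any loss from the additional workup.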